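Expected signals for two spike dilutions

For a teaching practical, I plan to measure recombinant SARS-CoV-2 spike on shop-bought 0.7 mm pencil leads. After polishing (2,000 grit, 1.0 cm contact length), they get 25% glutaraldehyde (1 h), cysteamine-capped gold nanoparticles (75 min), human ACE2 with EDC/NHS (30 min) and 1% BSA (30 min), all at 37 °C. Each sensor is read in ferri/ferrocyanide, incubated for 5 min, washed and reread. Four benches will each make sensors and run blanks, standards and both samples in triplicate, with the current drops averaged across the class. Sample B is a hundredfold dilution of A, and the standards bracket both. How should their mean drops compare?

The spike first has to survive dilution. Some will stick to tubes and tips, proportionally more in B, but that would widen the gap between the samples. Fresh dilutions in low-binding tubes, using the same buffer as the standards, should keep the loss small. During the five-minute incubation, only a fraction reaches the lead and binds active ACE2, while the rest stays in solution. Washing removes loosely held protein and some bound spike, but A should still leave more behind. That retained protein hinders ferri/ferrocyanide electron transfer and produces the drop.

The amount captured also depends on the lead, its polishing and its coating, so benches could get noticeably different signals from the same sample. To reverse the class result, though, the more responsive sensors would have to go mostly to B. Every bench measures both samples and the standards, so batch differences fall on both sides, and each sample has twelve readings. Reading each sensor before and after also removes its starting offset, and expressing the drop as a percentage corrects much of the variation in area. I would expect scatter without a change in order.

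Finally, washing could shed BSA or gold and change the current without any spike binding. Your blanks measure that shared contribution. It would hide the difference only if its variability rivalled the response across two decades of concentration, in which case the standards would look flat or erratic too.

Expect A to give the larger mean drop, but by much less than a hundredfold. Sensors like this usually respond roughly linearly to the logarithm of concentration over their working range, so A should exceed B by about twice the calibration slope per tenfold step. The class standards will supply that slope.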